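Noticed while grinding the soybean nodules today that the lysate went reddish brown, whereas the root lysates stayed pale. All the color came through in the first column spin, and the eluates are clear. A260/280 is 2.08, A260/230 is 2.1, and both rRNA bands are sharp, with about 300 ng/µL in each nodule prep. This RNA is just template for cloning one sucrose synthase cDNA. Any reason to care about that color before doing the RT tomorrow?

No, go ahead with the RT. The color is leghemoglobin, which is abundant in nodules and browns as it oxidizes, so the pale root lysates are just what you'd expect. Heme can inhibit RT and PCR, but yours left in the flow-through, and the clear eluates, good ratios and sharp bands all indicate clean, intact RNA.

Use about 1 µg, or 3.3 µL, in a 20 µL reaction with oligo(dT), then take 1 to 2 µL into PCR with a proofreading polymerase. The coding sequence is about 2.4 kb, so set the extension time accordingly. Sucrose synthase is highly expressed in nodules, and 25 to 30 cycles should be plenty. Soybean has several close paralogs, so place your primers in the UTRs if you can and sequence three or four clones.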